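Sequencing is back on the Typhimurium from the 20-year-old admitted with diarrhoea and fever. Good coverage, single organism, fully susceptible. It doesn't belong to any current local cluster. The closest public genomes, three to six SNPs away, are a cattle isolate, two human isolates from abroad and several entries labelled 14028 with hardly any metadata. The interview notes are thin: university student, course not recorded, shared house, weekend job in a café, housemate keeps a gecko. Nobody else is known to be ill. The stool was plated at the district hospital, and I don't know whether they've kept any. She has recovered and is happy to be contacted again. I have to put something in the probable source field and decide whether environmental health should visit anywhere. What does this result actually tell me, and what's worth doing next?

Her isolate appears to belong to the lineage of ATCC 14028, a widely used teaching and control strain. Its descendants also circulate in livestock, produce and water, so SNP distance cannot separate infection from food or animals, laboratory-acquired infection and specimen contamination. Keep her as a case unless independent evidence shows contamination.

Ring her and take a full food and animal history, including the gecko and café. Ask about her course, any practicals, placements, lab work or biological waste handling in the fortnight before onset, and whether her housemates work in labs. Check that she was symptom free for 48 hours before returning to the café.

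Her illness fits real infection, but ask the district hospital and reference lab today whether they use 14028, whether it was handled alongside her specimen, and whether any stool remains. Reculture elsewhere, or a positive PCR on the original stool, would support infection. A negative fresh sample now wouldn't exclude it.

Have the reference lab compare her whole assembly with 14028. Engineered markers indicate laboratory origin, while extra natural plasmids or prophages favour time outside. Usually there are neither, which settles nothing. Ask them to verify the cattle and overseas entries with the submitters too. These may reflect real circulation, but similarity alone doesn't link her to them.

For now, enter "Undetermined, ATCC 14028 lineage, found both in laboratory stocks and in community infections". I wouldn't send environmental health anywhere unless the interview or further cases point to a premises. If she has a lab link, contact the university's biosafety officer to check which strains were used and when, obtain theirs for sequencing, look for other ill students and assess reporting duties. Having no lab link would not imply contamination.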